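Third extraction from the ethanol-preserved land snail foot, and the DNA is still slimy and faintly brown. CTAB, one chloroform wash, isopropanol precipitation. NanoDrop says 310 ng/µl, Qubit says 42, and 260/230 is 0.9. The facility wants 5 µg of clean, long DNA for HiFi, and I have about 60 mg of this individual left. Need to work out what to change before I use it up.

My best bet is mucus polysaccharide and pigment co-precipitating with the DNA. RNA may also inflate the NanoDrop, so I'll trust the Qubit. Running an aliquot with and without RNase will show that, though RNA wouldn't explain the slime.

I'll test these changes on another snail, then on 15 to 20 mg of this one:

- I'll trim off the pigmented, glandular skin, blot away the ethanol and slice the inner muscle finely.
- Lysis will be in 1 ml of 2% CTAB with 1.4 M NaCl, 2% PVP and proteinase K at 55 °C for 1 to 2 hours, followed by RNase A.
- I'll repeat the chloroform extraction until the interface is clean, using wide-bore tips.
- The main change is replacing isopropanol with two to three volumes of salt-free 1% CTAB in Tris-EDTA, which precipitates DNA while neutral polysaccharides stay dissolved. I'll redissolve in 1.2 M NaCl, add ethanol and spool.

I want 260/230 above 1.8, NanoDrop within about 1.5 times Qubit, and most DNA above 30 kb. Acidic mucus can survive this, so my fallback is a Qiagen Genomic-tip, tested on the existing extracts first.

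Before cutting anything, I'll check those extracts' fragment sizes and ask about low-input libraries. If the tissue itself is degraded, I need amplified HiFi or a fresh, flash-frozen snail.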